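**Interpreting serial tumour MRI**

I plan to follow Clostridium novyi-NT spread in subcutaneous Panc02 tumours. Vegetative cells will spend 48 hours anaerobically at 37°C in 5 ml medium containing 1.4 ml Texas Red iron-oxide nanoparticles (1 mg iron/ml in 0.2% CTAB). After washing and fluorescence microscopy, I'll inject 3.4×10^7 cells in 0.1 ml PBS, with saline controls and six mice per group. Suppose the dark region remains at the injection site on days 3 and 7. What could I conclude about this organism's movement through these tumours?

Let's ask what makes the image dark. MRI responds to iron disturbing the local magnetic field, whether that iron sits in live bacteria, dead bacteria, free aggregates or macrophages. A stationary spot tells us about movement only if we injected living, labelled cells.

Now we work out the labelling mixture. Putting 1.4 ml of 0.2% CTAB into about 5 ml gives roughly 0.05%, or 1.5 mM. CTAB is a membrane-disrupting cationic detergent that typically inhibits or kills Gram-positive bacteria at a few to tens of micrograms per millilitre, and we have around 500 for 48 hours. The particles and medium will bind some, but they would need to remove nearly all of it. Our vegetative cells will very probably die. Washing cannot reverse that, and dead cells coated in particles will still fluoresce and be counted.

What would we see with no living bacteria at all? We would see a dark deposit at the injection site on days 3 and 7, which saline controls would lack. Even if some cells survived, division would dilute their label, so their descendants could spread unseen.

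We could therefore conclude only that the iron stayed put, most likely in a killed inoculum, and nothing about this organism's ability to move. We should remove the CTAB or use a biocompatible coating, then confirm anaerobic colony counts and motility after labelling, keeping oxygen out through to injection. We should also include killed labelled cells and particles alone, and map bacteria away from the dark region by culture and staining.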